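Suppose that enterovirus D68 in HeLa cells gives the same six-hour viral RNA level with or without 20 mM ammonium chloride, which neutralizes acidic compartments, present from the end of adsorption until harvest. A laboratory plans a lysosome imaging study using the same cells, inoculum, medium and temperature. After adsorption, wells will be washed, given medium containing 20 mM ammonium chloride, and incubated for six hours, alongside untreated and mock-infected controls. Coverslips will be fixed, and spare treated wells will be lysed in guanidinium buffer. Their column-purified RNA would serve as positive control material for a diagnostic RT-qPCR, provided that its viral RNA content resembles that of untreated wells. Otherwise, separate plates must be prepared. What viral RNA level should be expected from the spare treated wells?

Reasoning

Ammonium chloride raises endosomal pH within minutes, and enterovirus D68 can use acid as an uncoating cue, so reduced RNA is a natural first thought. But the stated comparison already covers that possibility. The drug was present at 20 mM from the end of adsorption until harvest at six hours, and viral RNA was unchanged. Whatever it does to entry or replication during that interval is already included in the result.

I then ask whether the imaging study differs in any way that counts. Cells, inoculum, medium, temperature, dose and timing all match, with no pretreatment that could affect an earlier step. The wash removes unbound virus from treated and untreated wells alike. Lysosomes may swell visibly, but their appearance does not alter the measured RNA result, and any change in infectious particle release would be beside the point for a control that only needs amplifiable RNA.

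Carryover into the RT-qPCR is the next possibility. If 20 microliters of medium remained in a well and entered 350 microliters of lysis buffer, ammonium chloride would fall to about 1 mM. Column washes should lower that at least a hundredfold, and adding eluate to the reaction dilutes it about fivefold again, leaving a few micromolar at most. Many PCR buffers deliberately contain ammonium at 10 mM or more, so this is negligible.

RNA damage during harvest also looks unimportant. A 20 mM salt cannot compete with several molar guanidinium, which denatures RNases and releases the viral genome regardless of earlier lysosomal pH. Fixative goes only on the coverslips, so the spare wells escape crosslinking. Ordinary variation between wells and extractions might approach twofold, about one PCR cycle, and applies equally to separately prepared plates.

I expect, with high confidence, essentially the same viral RNA level in the spare treated wells as in untreated infected wells. The laboratory can use their purified RNA as the positive control as planned, without preparing separate plates.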